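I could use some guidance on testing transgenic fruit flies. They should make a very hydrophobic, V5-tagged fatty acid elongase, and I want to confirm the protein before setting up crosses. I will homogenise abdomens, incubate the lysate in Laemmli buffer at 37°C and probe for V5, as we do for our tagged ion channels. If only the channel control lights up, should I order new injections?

Try a room-temperature sample first, because the channel cannot tell you how the elongase behaves in warm sample buffer. In Plasmodium, a very hydrophobic protein can be missed at 37°C and detected after room-temperature incubation while other multipass proteins blot readily. That rests on hands-on experience with a lone protein, without matched samples. Whether it extends to flies is unsettled, so keep temperature on your list of suspects.

If the lane is blank, homogenise fresh abdomens with protease inhibitors. Treat with DNase I for 30 minutes at 37°C, before sample buffer goes in, so that the lysate pipettes easily. Add one volume of 2X Laemmli buffer, then give half your normal treatment and half about 45 minutes on the bench. Run equal loads together, with untagged flies alongside, and inspect below the expected size too.

A tag-specific band at both temperatures lets you use either, and a repeated advantage at room temperature means you should switch for the elongase. If both stay blank, check transfer, verify the construct and do V5 immunofluorescence before paying for injections.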